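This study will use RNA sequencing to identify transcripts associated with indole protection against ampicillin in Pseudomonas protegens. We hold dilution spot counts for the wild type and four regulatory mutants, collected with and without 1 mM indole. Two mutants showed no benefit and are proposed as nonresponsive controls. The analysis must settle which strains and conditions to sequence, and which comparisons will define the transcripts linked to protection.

The natural first move would be to sequence everything at 1 mM and subtract the unprotected mutants' responses from the wild type's. However, those mutants may be protected at a lower or higher concentration. We would then attribute expression differences to a missing pathway when they reflect an unsuitable dose. Controls will therefore be assigned only after the following steps.

1. We will choose an ampicillin dose for each strain that gives similarly sharp inhibition without indole.
2. The wild type and both proposed controls will be spotted on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin. Strains still unprotected will also receive 0.05 mM, 2 mM where tolerated, and neighbouring ampicillin doses.
3. Concentrations will be enclosed separately to contain protective vapour. Reading will be fixed at 24 hours because small doses can be consumed during incubation.
4. From viable counts N(a,i), at antibiotic dose a and indole dose i, we will compute P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]. Empty spots will enter as detection limits, and doses at which indole itself impairs growth will be flagged.
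5. Isolated or irregular survivors will be regrown on plain medium and retested to exclude stable resistance.
6. A mutant will qualify as nonresponsive within the tested range only if its curve is flat across tolerated doses and complementation restores protection. Reproducible protection at any dose will disqualify it. A reduced peak will suggest a contributing gene, and a moved peak an altered effective dose.

Confirmed nonresponders will be compared with the wild type as proposed. Shifted mutants will be sequenced alongside the wild type without indole, at 1 mM and at their own protective dose, so that we can seek transcripts that track protection. We assume no direction or size of shift, because existing evidence is qualitative and chiefly concerns Pseudomonas aeruginosa.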